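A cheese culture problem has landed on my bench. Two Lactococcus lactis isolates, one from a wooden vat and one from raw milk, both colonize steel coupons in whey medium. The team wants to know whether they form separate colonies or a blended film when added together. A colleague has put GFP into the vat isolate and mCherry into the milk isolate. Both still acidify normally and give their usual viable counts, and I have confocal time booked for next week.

Separate colonies are precisely what I would see if one construct made its host clump. Normal acidification and counts tell me that the cells are healthy, but they cannot tell me how those cells arrange themselves on steel.

In Streptococcus mutans, an mCherry construct can drive one isolate into aggregates without changing another. That knowledge is only qualitative and rests on very little, with the resistance marker still a possible cause. I do not know whether Lactococcus behaves similarly, so I will spend my first microscope sessions finding out.

The essential addition is the missing half of the strain set, a red vat isolate and a green milk isolate. Once I have those, each of the four tagged strains and both untagged parents gets its own coupon, across three or more independent batches.

I will stain all of them with one far-red cell dye and capture a minimum of five stacks per coupon. Fluorescent dextran would be useful for glucan made from sucrose, but that is not what I am growing here. My comparison will cover film versus clumps, area covered, clump size and depth.

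A tagged strain fails if it keeps straying from its parent by more than the spread among replicates. The parent is the judge even when the green version looks more plausible. If just the red milk strain fails, I will mix red vat with green milk. If nothing fails, I will grow both combinations as an extra precaution and check that the pattern belongs to the isolates. If I cannot assemble a sound pair, I will try a different vector or protein. No mixture containing a failed strain enters my averages.

Finally, I will inoculate the accepted strains individually and half-and-half, with equal cell totals. Using cross-sections and projections, I will assess height, volume per area and overlap, judging each partner against that same tagged strain on its own.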